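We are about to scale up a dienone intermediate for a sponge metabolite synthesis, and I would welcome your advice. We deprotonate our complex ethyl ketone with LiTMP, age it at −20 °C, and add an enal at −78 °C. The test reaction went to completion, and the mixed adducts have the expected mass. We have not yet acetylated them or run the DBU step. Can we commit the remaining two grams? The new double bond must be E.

Change the aging temperature first. Complete conversion says nothing about final geometry, and enolization above −30 °C can lead to Z product despite excess DBU. Budget for about 25% Z from your present conditions, although that is only an estimate for enals.

Run another small batch with 30 minutes at −78 °C and 20 minutes at −50 °C internally, recooling before the enal goes in. Acetylate and eliminate both batches separately, then compare their crude β-vinyl integrals, with E near δ 7.0. Scale up the colder version once its selectivity is confirmed.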